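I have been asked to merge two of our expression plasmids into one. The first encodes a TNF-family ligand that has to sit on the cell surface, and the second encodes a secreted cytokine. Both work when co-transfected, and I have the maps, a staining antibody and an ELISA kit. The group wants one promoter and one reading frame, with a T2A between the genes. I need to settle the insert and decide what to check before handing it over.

My first instinct is to put the ligand last. T2A leaves about twenty residues on the upstream protein and only a proline on the downstream one, and this ligand binds its receptor through its C-terminal domain.

But it is a type II membrane protein, and placing one behind a secreted protein can nearly abolish surface display while secretion looks normal. That is a much bigger risk than the tail, so the ligand goes first. The cause is unknown. Perhaps the upstream signal peptide commits the ribosome to the translocon, upsetting insertion of a protein whose N-terminus must stay in the cytosol.

Here is what I will do.

1. I will put the full-length ligand directly after the Kozak sequence, keeping its signal anchor, adding no signal peptide and removing its stop codon.
2. I will follow it with T2A and live with the extracellular remnant.
3. I will end with the cytokine, its own signal peptide included, and the final stop codon.
4. I will also build the reverse order, because the evidence comes only from 4-1BBL with IL-12 and my pair may differ. Both versions will be compared with our separate plasmids at equal total DNA mass.
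5. At about 48 hours, I will stain intact cells for flow cytometry and run the ELISA on their medium. Any order that loses either product is out. The staining matters most, since the ELISA could pass a construct that displays almost nothing.
6. I will test function in an immune-cell co-culture and, if activity is low, blot for uncleaved product.

I should warn the group that the remnant may cost some potency. Still, if both proteins are well expressed, a weak co-culture alone will not make me discard the construct, because it may not predict performance in animals.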